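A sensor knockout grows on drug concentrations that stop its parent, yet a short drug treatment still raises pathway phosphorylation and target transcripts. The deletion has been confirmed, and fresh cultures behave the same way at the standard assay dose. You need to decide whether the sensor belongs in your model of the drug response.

**Likely cause:** The dose may be high enough to bypass the sensor. Growth resistance does not guarantee silent signaling, so one strong treatment can conceal a real requirement.

**Main fix:** Determine the parent's IC90, the concentration that suppresses growth by 90%, and calculate assay dose divided by IC90. Rerun parent and knockout with vehicle and about 1, 10 and 100 times the IC90. Score dependence at the lowest doses giving clear parental activation, and quote that range. With fludioxonil, signaling can require the sensor at the first two multiples and partly escape it at the third. That boundary rests on limited evidence, so establish your own and recheck it after changing medium, culture age or timing.

**Supporting checks:** Compare both readouts against each strain's vehicle sample and the untreated parent, because deletion can shift baselines. Where the knockout is flat, confirm that another stimulus still activates the pathway. To locate a bypass, test downstream deletions at the top dose. Loss of induction suggests entry at or above the deleted component. Assay their growth separately, since they may remain sensitive.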